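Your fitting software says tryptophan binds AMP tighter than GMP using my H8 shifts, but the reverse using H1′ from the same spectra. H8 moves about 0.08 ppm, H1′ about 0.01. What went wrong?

Most likely the H1′ change is too small to fit alone, since a 0.002 ppm error is a fifth of it. H8 gives the more credible ranking, but check it in this order:

1. Reference all spectra consistently. DSS can associate with aromatics, so tetramethylammonium is safer for repeats.
2. Fit both protons with one shared constant per nucleotide, which rightly favours the larger shift, and compare confidence intervals. Show the separate values too, without averaging them.
3. Look for curvature. Binding is weak and tryptophan dissolves to only about 50 mM, and a nearly straight line cannot separate affinity from limiting shift.
4. Check that pH stayed constant, because H8 senses phosphate protonation, and hold the nucleotide near 1 mM to limit self-stacking.

If the plots are straight or the intervals overlap substantially, report the ranking as unresolved. Otherwise, report the shared ranking, noting that it depends on H8. Shared fits are unproven for these pairs, so confirm an important ranking by another technique.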